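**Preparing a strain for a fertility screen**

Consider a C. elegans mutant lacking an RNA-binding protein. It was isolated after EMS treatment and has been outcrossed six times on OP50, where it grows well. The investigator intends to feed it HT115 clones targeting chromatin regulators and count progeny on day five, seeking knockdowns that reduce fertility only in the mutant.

A strain must be validated on its assay diet. Linked mutations often survive six outcrosses, and OP50 can leave them unnoticed. The background copper-importer mutation in RB2355 scarcely affects growth on OP50 but roughly halves developmental speed on HT115 without RNAi. Such a delay could pass for sterility.

Because one example cannot predict other stocks, test directly. Time several outcrossed lines to mid-L4 on OP50 and pure empty-vector HT115, alongside wild type and an independent allele. Use bleached eggs, as even 1% OP50 can obscure the defect. Screen only lines that match the independent allele on HT115.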